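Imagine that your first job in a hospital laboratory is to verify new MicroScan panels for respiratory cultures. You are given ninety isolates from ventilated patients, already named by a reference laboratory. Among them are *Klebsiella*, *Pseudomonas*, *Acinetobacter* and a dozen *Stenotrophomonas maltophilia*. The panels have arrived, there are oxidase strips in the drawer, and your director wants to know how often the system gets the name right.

Start by trying those strips, alongside another maker's product, on confirmed *S. maltophilia*, ideally ten or more from outside your ninety. Include your usual *P. aeruginosa* and *E. coli* controls, sample the same overnight blood agar cultures, and time each product as directed.

Why aren't the controls enough? They are easy cases. *S. maltophilia* can be positive with one product and negative with another, and MicroScan builds your answer into the biotype. Every well can be right and the name still wrong.

So choose the product that reads this species as negative while catching the positive control, and decide beforehand that it wins disagreements. If you are stuck with strips that give unexpected positives, confirm every positive with the other product. When both are positive, believe them, because such strains exist.

For a misnamed non-fermenter, retest with the second product and recalculate from the same wells. The right name at 85% or better points to oxidase, so report that error separately. The evidence here is slim, so count your own disagreements.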